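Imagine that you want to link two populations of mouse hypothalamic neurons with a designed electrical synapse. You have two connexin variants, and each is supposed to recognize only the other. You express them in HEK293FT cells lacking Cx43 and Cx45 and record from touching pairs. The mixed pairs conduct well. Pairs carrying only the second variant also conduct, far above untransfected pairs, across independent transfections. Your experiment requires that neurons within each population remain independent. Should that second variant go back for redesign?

A hasty report saying that the pair works would get its selectivity wrong. The second variant could join neighbouring neurons within one population, and you might then credit the intended connection for a behaviour caused by local synchrony.

There is a circumstance in which we hesitate to reject a self-coupler. When the only evidence comes from Xenopus oocytes, the protein may still be selective in mammalian cells, and we test it there first. But look at where these recordings were made. These are human cells, with their native coupling removed. You already have the kind of evidence that should decide, so take the ordinary reading and redesign.

Begin by documenting the failure. Take junctional current at the largest voltage difference and compare each condition with untransfected knockout pairs, using rank-sum tests corrected for multiple comparisons.

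Then make new versions of the second variant and check that they reach the membrane. A protein trapped inside the cell will look reassuringly unable to dock.

Screen those versions against themselves, the partner, Cx36 and Cx43. Grow green-tagged and far-red-tagged populations together, gate out doublets, and calculate the percentage of transfected cells with both labels. About six replicates, read against known incompatible combinations, make a reasonable screen.

Take the survivors back to the patch rig, starting with ten or so pairs per condition. Hold at −45 mV and step one cell from −160 to +70 mV. You want current between partners, with both self-pairings at background and uncertainty narrow enough to exclude a meaningful leak.

Only then move to mice. Compare untreated animals, animals given the intended pair, and animals given each variant on both sides. Since your experiment depends on neighbours staying independent, record directly from those neighbours as well.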